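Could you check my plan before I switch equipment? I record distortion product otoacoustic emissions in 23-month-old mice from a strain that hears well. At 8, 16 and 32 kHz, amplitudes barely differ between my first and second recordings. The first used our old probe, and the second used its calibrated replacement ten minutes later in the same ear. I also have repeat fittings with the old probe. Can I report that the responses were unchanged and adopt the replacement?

Yes, provided the usual agreement check passes. Steady emissions mislead when they are taken as evidence that outer hair cells survived months of aging, since extensive apical loss can go unnoticed. Your recordings are ten minutes apart in the same ear, so both probes measured the same cell population, whatever its size.

Subtract the old-probe amplitude from the new-probe amplitude for each ear and frequency, using responses clearly above the noise floor. Calculate the mean difference and limits of agreement. If these fit your normal refitting variability, adopt the replacement. No histology is needed.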